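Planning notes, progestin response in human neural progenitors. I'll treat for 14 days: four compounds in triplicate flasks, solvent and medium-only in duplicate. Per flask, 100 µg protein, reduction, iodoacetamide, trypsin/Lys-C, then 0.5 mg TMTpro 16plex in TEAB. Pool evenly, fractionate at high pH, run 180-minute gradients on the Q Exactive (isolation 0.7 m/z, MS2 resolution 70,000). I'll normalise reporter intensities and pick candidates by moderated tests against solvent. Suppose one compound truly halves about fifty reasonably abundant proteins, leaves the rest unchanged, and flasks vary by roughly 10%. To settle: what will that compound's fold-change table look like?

I first wonder whether the tagging could manufacture changes. A fivefold mass excess of TMTpro in TEAB is adequate, the sixteen samples fit one plex, and 70,000 resolution separates the closely spaced reporters. Uneven labelling or loading mostly shifts whole channels, which normalisation removes, and fifty changing proteins among thousands should barely disturb that. I see no convincing route to fifty false halvings.

Co-isolation is more relevant, because unchanged peptides contribute reporter signal in MS2. With background making up 10–20% of the control signal, a true 0.50 reads as 0.55–0.60. It would take about 60% background to flatten it to 0.8. With fractionation, a 0.7 m/z window and reasonably abundant proteins, I expect the milder case for most.

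Against that, 10% flask variation with three treated and two solvent flasks gives a standard error of roughly 0.13 log2 units. Shifts of 0.7–0.9 are five to seven times that, and moderation helps with the small groups.

So I expect most of the fifty to head the table as significant decreases, at roughly 0.55–0.65 of solvent, with the other proteins scattered around 1.0 and few false hits. The candidates will be real and their changes modestly understated, so I would not require a full twofold drop to select them.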